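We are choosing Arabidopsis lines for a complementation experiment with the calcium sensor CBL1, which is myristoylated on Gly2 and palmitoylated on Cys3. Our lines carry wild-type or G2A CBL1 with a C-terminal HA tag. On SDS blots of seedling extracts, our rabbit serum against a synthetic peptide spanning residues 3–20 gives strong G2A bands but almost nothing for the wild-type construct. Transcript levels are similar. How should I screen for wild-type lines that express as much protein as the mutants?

Reprobe your existing lines with anti-HA and match them on that signal, because they may already express well. A serum against an unmodified N-terminal peptide can barely detect the myristoylated form. Leaving Gly2 out of the immunogen, using a polyclonal and boiling in SDS do not guarantee recognition. The evidence for this is narrow, so test your own serum.

1. Prepare tagged standards with and without N-myristoyltransferase, and confirm complete modification by the 210 Da increase in intact mass.
2. Blot serial dilutions with both antibodies. Strong HA signal with weak peptide signal indicates masking.
3. In the linear range, divide peptide signal by HA signal, then divide the modified standard's ratio by the unmodified standard's ratio. A value near one means that myristate does not interfere. A value near zero means that the serum essentially reports unmyristoylated protein.
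4. Because G2A usually prevents palmitoylation too, compare Cys3 mutants with and without G2A in plant cells before attributing the effect to either lipid.

Keep the faint lines meanwhile, since their bands may show only a small unmodified pool.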